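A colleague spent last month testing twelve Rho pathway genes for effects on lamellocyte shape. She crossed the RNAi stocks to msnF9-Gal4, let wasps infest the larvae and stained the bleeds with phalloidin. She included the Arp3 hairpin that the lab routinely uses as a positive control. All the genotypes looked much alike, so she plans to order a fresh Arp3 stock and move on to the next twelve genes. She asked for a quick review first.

These genes cannot be ruled out yet, and the most useful change is the driver. Expression from msnF9-Gal4 begins only as lamellocytes differentiate, which may leave plenty of previously made protein at bleeding. She should repeat the crosses with Tep4-Gal4 (Bloomington 76750). Despite its reputation as a progenitor line, it is also active in lamellocytes and can deplete protein there. Switching to atilla-Gal4 would give her another late driver, and one weaker than Tep4-Gal4.

A fresh Arp3 stock will not help. Losing Arp2/3 or WAVE deforms plasmatocytes while lamellocytes keep their shape. She needs frl, Rac2 or Cdc42 RNAi, which should produce star-shaped cells, alongside a luciferase hairpin.

With two lines per candidate, she should compare area and circularity (4π × area / perimeter²) in Atilla-positive cells. Depletion with Tep4-Gal4 is established for Frl and WAVE, so her own targets need antibody checks where possible. Staining should fade in lamellocytes and remain in adjacent plasmatocytes. Her msnF9-Gal4 stock is worth keeping to retest any gene whose early knockdown makes lamellocytes scarce.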